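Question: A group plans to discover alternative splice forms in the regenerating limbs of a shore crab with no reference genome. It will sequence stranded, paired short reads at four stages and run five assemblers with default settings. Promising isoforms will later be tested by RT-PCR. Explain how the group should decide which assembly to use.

Model answer: "Best" has several defensible measures here, and there is no reference to arbitrate. Adopting just one makes an answer seem firmer than it is, because the uncertainty in that choice never appears. A molar, for example, can be larger than a developmental model predicts by length but smaller by area, since area also reflects width.

The assemblies are the teeth, and the two standard scores are the rival measurements. TransRate tends to favor correct, unduplicated sequence even when fragmented, so it could cost the group whole isoforms. RSEM-EVAL tends to favor completeness and, although it penalizes size, tolerates heavy duplication and misassembly, which could pass for rich splicing.

Neither is neutral, and using one alone can largely decide the outcome in advance. The rankings sometimes agree and labs' findings differ, so the group should check by running both with identical reads and a common 200-base minimum. It should separately count proteins covered almost fully by a single contig, and assess redundancy from duplicated BUSCO marker genes and TransRate's uncovered bases. Real isoforms also raise duplication, so if the scores conflict, it should favor full-length recovery, accept more redundancy, and report both scores with that trade-off.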